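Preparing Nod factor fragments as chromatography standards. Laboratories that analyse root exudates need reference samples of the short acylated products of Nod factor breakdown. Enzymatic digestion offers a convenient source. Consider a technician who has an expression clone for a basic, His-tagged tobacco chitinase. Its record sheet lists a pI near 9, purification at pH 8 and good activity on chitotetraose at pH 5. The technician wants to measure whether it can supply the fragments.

Conditions that suit chitotetraose can make a useful enzyme appear inert towards Nod factors. The protein should instead be extracted at pH 7.5, further from its pI. Directly after nickel elution, it is blended 1:1 with glycerol and titrated to pH 7.0 with 500 mM sodium acetate, pH 4.0. Digestion uses fresh enzyme in 25 mM potassium phosphate, pH 7.0, where ample dilution lowers the imidazole without dialysis. These conditions are no established optimum, so a small digest should be checked by mass spectrometry against an empty-vector control before scaling up.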